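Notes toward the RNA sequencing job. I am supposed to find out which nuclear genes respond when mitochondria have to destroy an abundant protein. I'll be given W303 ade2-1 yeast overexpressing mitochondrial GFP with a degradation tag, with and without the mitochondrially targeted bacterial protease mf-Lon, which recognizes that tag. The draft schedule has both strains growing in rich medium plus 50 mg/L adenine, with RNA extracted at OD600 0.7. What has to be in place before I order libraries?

The gene list means little unless GFP is being lost when I harvest. In this strain, mf-Lon visibly clears the overexpressed reporter only after adenine becomes scarce, so the draft would have me sequencing two bright cultures.

I'll grow both with 50 mg/L adenine to OD600 1.2–1.5, wash, and resuspend near OD600 3 in minimal medium containing 1% glucose and 2 mg/L adenine. At three hours I'll measure fluorescence and freeze pellets. Starvation itself changes transcription, so my comparison must be between strains shifted together. I'll also shift an untagged GFP strain carrying the protease, to reveal responses to mf-Lon alone. Untagged GFP brightens during this treatment, so the tagged, protease-free strain will be my reference for loss.

My benchmate asks, "Would you bet the sequencing budget on that shift? What if they stay green?"

For this reporter in this background, I trust it to lower the signal within two to three hours, though I don't expect every cell to go dark. If nothing drops, I'll verify the genotype, protease expression and tag before trying a longer incubation. I will order libraries only from batches with confirmed loss.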